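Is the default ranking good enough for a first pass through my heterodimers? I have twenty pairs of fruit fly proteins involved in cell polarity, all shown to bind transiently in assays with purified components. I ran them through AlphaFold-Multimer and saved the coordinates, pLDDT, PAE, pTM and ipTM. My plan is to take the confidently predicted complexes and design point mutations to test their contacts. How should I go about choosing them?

Start with ipTM, the network's confidence in how the chains are placed relative to each other. Your plan is reasonable.

The case for putting interface energy ahead of confidence arises when monomer-trained AlphaFold2 is made to dock chains using unpaired alignments. That network never trained on complexes, and its failures are often well-folded partners that barely touch, which energy after constrained relaxation readily exposes. You used AlphaFold-Multimer, which was trained on complexes and supplies a score for this very question. An advantage for energy with the monomer network cannot be assumed to carry over, so follow the normal routine.

1. Keep the top model for each pair under the default ranking, which is 0.8 × ipTM + 0.2 × pTM.
2. Give priority to pairs with ipTM above about 0.75. That cutoff is tentative and rests on little evidence, so examine borderline cases individually.
3. Look at the between-chain blocks of the PAE plot. You want low predicted error between the domains that make contact.
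4. Check pLDDT at the residues you might mutate. The whole-model average mostly describes folding and disorder.
5. View the structure for serious clashes or entangled chains, and see whether the other predictions for that pair find the same binding site.
6. Run a few similar complexes of known structure through identical settings, preferably ones released after the training cutoff. Labs have had mixed results with model scoring, and this shows whether the threshold suits your proteins.
7. Choose substitutions at confidently placed interface residues, avoiding each chain's own core. Measure binding, and confirm that the mutants remain folded.

If a pair scores poorly, treat its pose as unresolved. A low score does not overturn your experimental evidence that the proteins bind.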